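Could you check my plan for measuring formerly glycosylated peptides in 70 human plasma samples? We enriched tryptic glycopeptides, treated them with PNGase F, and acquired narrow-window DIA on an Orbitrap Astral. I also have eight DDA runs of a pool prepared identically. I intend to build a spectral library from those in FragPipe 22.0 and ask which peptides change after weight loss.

Go ahead with the DDA library. That route causes trouble for intact glycopeptides, because FragPipe 22.0's default glyco-N-DIA workflow exports only glycans with UniMod identifiers. Nearly half the identifications can disappear, however many runs you add, and searching the DIA directly in Byonic with MS1-derived precursors then goes deeper.

Your PNGase F step removed the glycans. What remains at each released site is a deamidation, which has a UniMod identifier and exports normally.

1. Search the eight DDA runs with an ordinary peptide workflow, allowing variable asparagine deamidation (+0.984 Da) and methionine oxidation.
2. Filter to a 1% false discovery rate and build the library.
3. Quantify all 70 DIA files against it.
4. Keep peptides whose deamidation falls within an N-glycosylation sequon, then normalize and test for changes after weight loss.

Spontaneous deamidation gives the same mass shift, so check important sites in an aliquot without enzyme. Interpret the results as abundances of formerly glycosylated peptides, which can reflect either protein level or site occupancy.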